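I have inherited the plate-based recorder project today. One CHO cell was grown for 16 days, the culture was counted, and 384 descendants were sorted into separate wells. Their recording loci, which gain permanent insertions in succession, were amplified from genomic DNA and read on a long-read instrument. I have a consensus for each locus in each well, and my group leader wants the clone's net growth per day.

Most people would cluster the wells by UPGMA and have an editing model polish the branch lengths. I won't, since that can more than double the growth estimate. Long reads don't guarantee correct clustering, and wrongly grouped cells probably force near-blank ancestors that get dated too early.

I'll sample topology and times together in SciPhy, with the origin at 16 days, a rate per locus and unequal insertion probabilities. If computing time runs out, I'll multiply the branches of an order-aware UPGMA tree by 16/root height and fit a birth-death-sampling model to those fixed times. That fallback leaves out tree uncertainty, may date splits early, and needs steady editing without early saturation.

Pinning the sampling fraction at 384/N, with N the final count, could also skew growth. I'll estimate it and run the pinned version alongside.

I'll hand over r, birth minus death, with its interval. Evidence for this ranking of methods is slim, so I must first compare exp(16r) with N and ln(2)/r with our CHO doubling time.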